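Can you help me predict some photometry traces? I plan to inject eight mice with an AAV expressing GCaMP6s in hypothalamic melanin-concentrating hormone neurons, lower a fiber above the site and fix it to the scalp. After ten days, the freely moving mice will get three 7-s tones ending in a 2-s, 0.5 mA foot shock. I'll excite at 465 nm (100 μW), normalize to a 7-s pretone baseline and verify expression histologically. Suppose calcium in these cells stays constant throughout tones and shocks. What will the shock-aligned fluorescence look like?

With calcium constant, GCaMP6s has no activity-related change to report. The detector, however, measures all the fluorescence collected by the fiber, which also depends on where the tip sits relative to the labeled cells.

The main risk is movement, and the attachment makes it serious. A fiber cemented to the skull moves with the head, usually leaving modest artifacts. The scalp slides over the skull, so a fiber fixed there can tilt and move in depth. Collection is concentrated within a few hundred micrometers of the tip, and shifts of tens of micrometers could plausibly change the signal by several percent, a rough estimate comparable to real responses. A 0.5 mA shock causes flinching, running and jumping at the same moment on each trial, so averaging need not remove the artifact. Pretone normalization only rescales it, histology only confirms expression and placement, and 465 nm excitation alone provides no reference.

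Bleaching is a much smaller concern. At 100 μW over these few seconds, it should give at most a slight drift unrelated to shock onset.

The traces will probably not be flat. They should be fairly steady during the first five seconds of the tone, then deflect abruptly at the shock, with irregular fluctuations and either recovery or a lasting offset. The sign depends on geometry and may differ between mice, but a rise could easily resemble neuronal activation. The fiber should be cemented to the skull, with a simultaneous 405–415 nm reference and GFP-only controls given the same shocks, before any deflection is attributed to calcium.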